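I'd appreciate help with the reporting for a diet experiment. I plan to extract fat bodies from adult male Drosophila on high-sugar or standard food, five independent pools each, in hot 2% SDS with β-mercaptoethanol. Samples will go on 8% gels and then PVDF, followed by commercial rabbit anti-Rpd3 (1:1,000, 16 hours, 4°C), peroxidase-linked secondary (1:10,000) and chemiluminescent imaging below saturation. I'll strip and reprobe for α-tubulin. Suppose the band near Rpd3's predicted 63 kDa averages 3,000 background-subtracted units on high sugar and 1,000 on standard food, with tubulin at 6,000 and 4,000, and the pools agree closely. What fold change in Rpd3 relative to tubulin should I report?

Divide each Rpd3 signal by the tubulin signal from the same lane. Using your averages, high sugar gives 3,000/6,000 = 0.50 and standard food gives 1,000/4,000 = 0.25, so the ratio between diets is 2.0.

Tubulin is itself 1.5-fold higher in the high-sugar lanes, which could reflect more material loaded or an effect of diet on tubulin. That distinction would matter for a claim about Rpd3 per cell, but Rpd3 relative to tubulin is the same quantity in either case. Your imaging is below saturation, and an 8% gel separates a 63 kDa band from tubulin at roughly 50 kDa, so any signal surviving the strip should not inflate the denominator.

For the figure, calculate the ratio for each pool, divide all ten values by the standard-food mean, and show the individual points with a confidence interval for the fold change (n = 5 pools per diet). Report a 2.0-fold increase in Rpd3 relative to α-tubulin on high sugar.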